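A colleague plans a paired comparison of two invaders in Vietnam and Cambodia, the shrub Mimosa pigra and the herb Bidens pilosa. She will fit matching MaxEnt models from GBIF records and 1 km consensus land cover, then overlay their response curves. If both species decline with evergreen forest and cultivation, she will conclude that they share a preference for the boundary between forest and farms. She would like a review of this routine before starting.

A consensus score carries two things at once: how much of a class is present and how well the source maps agree about it. Low forest and cultivation scores therefore need not mark a boundary between the two.

Matching curves would not rescue the conclusion. Among invasive herbs and shrubs in this region, modelled suitability mostly goes down as influential scores go up, across forest, herbaceous and cultivated classes. Although that is a reading of plots with no formal test behind it, it is reason enough to change the routine.

She should inspect the marginal curves, beginning with classes over 5% permutation importance, and note whether dissimilar classes all fall. Most importantly, she should mask open water, map the top class score per pixel, and compare it visually with each prediction. Overlap would not demonstrate mapping error, since the same layers feed both maps.

She should expect many suitable sites to have low top scores. If they concentrate there, she should replace the shared boundary preference with the statement that both species have high predicted suitability where cover is mixed or uncertain.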